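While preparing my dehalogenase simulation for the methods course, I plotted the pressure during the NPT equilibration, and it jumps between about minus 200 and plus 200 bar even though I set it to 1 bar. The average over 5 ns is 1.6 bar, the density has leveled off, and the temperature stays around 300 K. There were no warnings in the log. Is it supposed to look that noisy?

Yes, that is normal, and your equilibration sounds fine. Instantaneous pressure is calculated from the forces and velocities in a tiny box of nearly incompressible water, so small shifts in atomic positions produce swings of hundreds of bar. The barostat only holds the long-term average near 1 bar. The noise falls with the square root of the number of atoms, so running longer will tighten the average without shrinking the swings.

With fluctuations that large, the uncertainty on a 5 ns average is typically a bar or a few, so 1.6 bar is consistent with your target. The level density is the better sign that the box has settled.

To move on:

1. Start production from the final NPT checkpoint, keeping the velocities, and release any position restraints on the protein.
2. If you equilibrated with the Berendsen barostat, switch to one that gives correct volume fluctuations, such as stochastic cell rescaling or Parrinello-Rahman. Otherwise, keep your settings.
3. Plot backbone RMSD and leave the initial settling period out of your analysis, since the protein relaxes more slowly than the water.

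For the course report, overlay a running average of a few hundred picoseconds on the raw pressure and show the density beside it. Quote the mean with a block-averaged error, which gmx energy prints for you if you use GROMACS.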